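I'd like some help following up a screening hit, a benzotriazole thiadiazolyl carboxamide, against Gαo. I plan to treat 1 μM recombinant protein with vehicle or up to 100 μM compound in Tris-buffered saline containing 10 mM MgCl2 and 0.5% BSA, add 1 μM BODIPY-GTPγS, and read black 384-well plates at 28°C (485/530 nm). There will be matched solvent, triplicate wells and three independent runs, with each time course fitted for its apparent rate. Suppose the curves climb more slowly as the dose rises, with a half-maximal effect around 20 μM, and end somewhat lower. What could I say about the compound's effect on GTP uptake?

BODIPY-GTPγS is largely quenched in solution and brightens when it binds Gαo. Because the protein must release GDP first, and that step is normally the slow one, the rise in fluorescence reports nucleotide exchange. The fitted rate constant describes how quickly the curve approaches its plateau, while the amplitude depends on how much probe binds and how brightly it emits.

That distinction helps with the usual worry about a screening compound, which is that it absorbs light or quenches the dye. A constant optical loss would shrink the whole curve, including its initial slope, but leave the fitted rate constant unchanged. This scaffold would also be expected to absorb mainly in the ultraviolet, well away from 485 and 530 nm. As long as each fit has its own baseline and amplitude, a dose-dependent fall in the rate constant is a real kinetic effect, and your matched vehicle accounts for the solvent.

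You could therefore say that the compound slows uptake of the GTP analogue by Gαo in a concentration-dependent manner, with an apparent IC50 of about 20 µM under these conditions. Plot the rate constants against concentration and report the mean and spread from the three independent runs. The figure refers to total added compound, since BSA may bind some, and with 100 µM as the top dose, the maximal inhibition will be only approximately defined.

The somewhat lower endpoints fit this reading, because slower reactions will be further from completion when recording stops. If the fitted plateaus are also lower, report that separately, as it could reflect less bound probe or modest quenching without undoing the rate result.

Slower GDP release is a plausible mechanism, although uptake curves alone don't distinguish it from hindered binding of the incoming nucleotide. A GDP dissociation assay would be the natural follow-up if you want to identify the step.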